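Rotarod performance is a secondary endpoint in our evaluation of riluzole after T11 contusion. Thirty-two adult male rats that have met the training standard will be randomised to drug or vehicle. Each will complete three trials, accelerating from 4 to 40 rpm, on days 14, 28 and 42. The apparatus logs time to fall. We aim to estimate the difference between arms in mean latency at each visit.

Trained rats often refuse the rod after injury, and scoring refusals as zero dilutes treatment differences. A blinded operator will therefore record attempt status before latency, with an attempt prespecified as forepaw grasping plus effort to stay on. Because this criterion is unvalidated, a second rater will check the videos.

Attempts ending in immediate failure will score 0 s. Non-attempts persisting after two rested retries will be coded as refusals, without a latency. Visit means will include all attempts and nothing else. We will report refusals by arm and visit, and whether scoring them as zero alters the conclusion.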